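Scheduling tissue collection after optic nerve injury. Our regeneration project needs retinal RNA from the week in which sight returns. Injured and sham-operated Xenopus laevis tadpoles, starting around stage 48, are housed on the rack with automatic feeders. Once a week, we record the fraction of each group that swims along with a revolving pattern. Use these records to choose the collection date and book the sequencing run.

1. Switch off the feeders and give both groups clean medium 24 hours before each test. Sated tadpoles often swim too little to show a direction, which can hide recovery and make you collect late.
2. Test without food and tally stationary animals separately, because stillness does not establish blindness.
3. Restart meals immediately afterward to limit hunger.
4. Collect when injured animals approach sham scores in a session where most are swimming, so that the date reflects sight.
5. Pilot this schedule and watch activity and health, since the fast length rests on experience alone.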